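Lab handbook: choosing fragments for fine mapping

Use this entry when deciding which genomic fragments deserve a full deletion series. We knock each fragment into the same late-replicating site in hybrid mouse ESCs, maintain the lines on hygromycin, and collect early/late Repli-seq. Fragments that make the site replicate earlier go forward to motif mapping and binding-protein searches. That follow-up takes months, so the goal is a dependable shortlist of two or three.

The shortlist depends most on the promoter of the resistance gene. Mouse PGK can advance a late domain by itself, and CAG can push it further. Ranking lines only against the parent can then promote inert fragments or obscure active ones.

1. Drive the marker with human PGK. With a short transcript, it seldom alters timing. Sequence the promoter, since a map labeled "PGK" does not establish the species.

2. Keep the transcript to roughly 2 kb, end it with a polyA signal, and aim it away from long genes. Even human PGK can advance timing through a long transcript, probably because of elongation. No length is guaranteed safe.

3. Target one allele, and build a fragment-free cassette line at the identical position. The homolog provides an internal reference, while the empty cassette reveals the marker's contribution.

4. For biological replicates, calculate T = log2(early/late) per allele in 50-kb bins. Then calculate advance = (T edited − T homolog) − (the same difference in parental cells). This removes natural differences between homologs. Test single bins and the domain mean.

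5. Require the empty cassette's advance to fall within replicate variation. The promoter ranking rests on limited evidence and needs checking at our site. If a decision hangs on a null result, use multi-fraction Repli-seq, because two fractions can miss small changes in very late DNA.

6. Sequence nascent RNA by allele in control and fragment lines to detect transcription beyond the polyA signal. If the control's timing moves, redesign or excise the cassette before ranking. If a fragment raises transcription, remove the cassette and remeasure, since the fragment might be acting through the marker.

7. Rank the fragments that pass these checks by mean advance. This keeps the deletion series focused on sequences that affect timing in their own right.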